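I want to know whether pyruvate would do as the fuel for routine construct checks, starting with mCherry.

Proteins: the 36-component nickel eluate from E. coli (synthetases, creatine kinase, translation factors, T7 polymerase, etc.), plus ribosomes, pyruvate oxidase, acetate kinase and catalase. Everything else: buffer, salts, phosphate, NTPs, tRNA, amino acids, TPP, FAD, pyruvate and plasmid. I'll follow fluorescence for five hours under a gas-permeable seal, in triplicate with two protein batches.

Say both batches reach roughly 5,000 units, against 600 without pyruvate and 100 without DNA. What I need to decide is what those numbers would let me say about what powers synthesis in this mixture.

I first wonder what else could supply energy. Creatine kinase is present, but without creatine phosphate it has no fuel. The starting NTPs can support a little synthesis, which plausibly explains the 600 units. FAD fluorescence and the plate are covered by the no-DNA reading, leaving 4,900 against 500, roughly tenfold.

Could pyruvate help without being fuel? It binds magnesium weakly and scavenges peroxide, but the mixture is buffered and already contains catalase, so I can't get tenfold from those effects. The seal admits oxygen for both the oxidase and mCherry maturation, and evaporation should be similar across wells.

The nickel eluate will also carry some E. coli enzymes. However, making ATP through pyruvate dehydrogenase would need CoA and NAD, which aren't supplied, and trace contaminants are unlikely to rival a complete, deliberately added pathway.

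I'd therefore say that pyruvate powers most of the synthesis, with about 90% of the signal depending on it, and that it will do for mCherry construct checks. The oxidase and acetate kinase route is much the likeliest explanation. Omitting the oxidase would test that specific attribution, but the choice of fuel needn't wait for it.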